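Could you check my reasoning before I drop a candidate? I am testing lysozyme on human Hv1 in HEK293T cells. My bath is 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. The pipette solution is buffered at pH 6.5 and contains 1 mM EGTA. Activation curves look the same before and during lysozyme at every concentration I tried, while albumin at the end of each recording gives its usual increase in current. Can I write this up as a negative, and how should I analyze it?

Yes, you can. Chelator hides Hv1 activators when it is in the bath, where it can shift gating so far that a protein adds nothing. Your EGTA is only inside the pipette, and the albumin response confirms that the channels have room to respond. Go ahead with the ordinary paired analysis. Divide each current by its driving force, fit Boltzmann curves, and calculate each cell's change in half-activation voltage. Report the mean change and confidence interval at each concentration, alongside albumin, and conclude that lysozyme caused no detectable activation over that range.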